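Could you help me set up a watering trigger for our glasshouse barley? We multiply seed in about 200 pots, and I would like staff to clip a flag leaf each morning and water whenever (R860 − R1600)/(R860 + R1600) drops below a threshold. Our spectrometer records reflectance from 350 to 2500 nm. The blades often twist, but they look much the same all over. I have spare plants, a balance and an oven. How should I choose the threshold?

Settle which side the probe sees before choosing a number. In wheat, the underside is more reflective at 860 nm and less so at 1600 nm, which pushes your index up, even though the deep water bands indicate a wetter top. Structure or composition is the likely reason. If barley behaves similarly, a twisted blade could make a thirsty plant miss its watering. That needs checking, as the pattern may not carry across species.

1. Keep some spare pots watered and let others dry to varying degrees. Trace each blade from its sheath to identify the top, then scan both sides.
2. Immediately cut and weigh those leaves, measure their area, dry them and calculate (fresh mass − dry mass)/area.
3. Test whether the within-leaf index difference departs from zero and whether it changes with dryness.
4. Repeat that test on equivalent water thickness from a PROSPECT model fit, which is more likely to agree between sides.
5. Calibrate the trigger against weighed water at the onset of stress. Use fitted thickness if it passes, or require one named side for every reading.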